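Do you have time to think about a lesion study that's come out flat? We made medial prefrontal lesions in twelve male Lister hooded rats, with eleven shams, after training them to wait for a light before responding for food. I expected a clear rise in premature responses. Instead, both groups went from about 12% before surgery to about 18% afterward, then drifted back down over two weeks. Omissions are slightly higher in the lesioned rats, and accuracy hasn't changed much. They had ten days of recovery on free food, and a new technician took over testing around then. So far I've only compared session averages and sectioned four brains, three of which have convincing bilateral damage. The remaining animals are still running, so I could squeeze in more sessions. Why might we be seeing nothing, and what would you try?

My best guess is that the lesions spare the region that matters most. Premature responding is more closely tied to infralimbic damage, while more dorsal lesions tend to affect accuracy or perseveration. Map your four brains against the atlas now, because convincing bilateral damage can still miss infralimbic cortex.

The other strong possibility is that a familiar, predictable wait is too easy to expose a deficit. The shared rise to 18% probably reflects the break, feeding change and new technician, and could have obscured a transient lesion effect.

I'd get weights and baselines stable with one handler, then run two or three challenge sessions separated by normal days. Lengthen the wait, say from 5 to 7 or 9 seconds, and try an unpredictable mixture too. Keep challenges sparse, since rats adapt quickly.

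Meanwhile, split the existing trials by time in session and previous outcome, and look at when premature responses occur. Averages can hide earlier responding or a failure to adjust after errors. Check collection latencies too, since slower collection alongside those omissions would suggest reduced motivation or slowing is masking impulsivity.

Finally, set histological inclusion criteria and apply them blind to behavior. You may retain only about nine lesioned rats, enough to detect only a large effect. If good ventral lesions stay flat under challenge, report the null with its confidence interval.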